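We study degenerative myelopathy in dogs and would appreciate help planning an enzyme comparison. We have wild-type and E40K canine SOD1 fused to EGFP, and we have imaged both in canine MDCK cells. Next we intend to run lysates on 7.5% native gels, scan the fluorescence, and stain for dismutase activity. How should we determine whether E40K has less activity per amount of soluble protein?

First establish that your fusion separates from the cells' own SOD1. Run untransfected lysate and a known inactive fusion beside your samples, scan, stain with NBT/riboflavin, and superimpose the images. Neither control should clear the stain at any fusion position.

Endogenous enzyme is invisible in the scan, so overlap adds activity without adding fluorescence and could conceal an E40K defect. Human SOD1-EGFP runs too close to mouse SOD1 on 7.5% Tris-glycine gels, whereas SOD1-tdTomato separates adequately. That evidence is qualitative and comes from one system, so canine proteins need their own test.

1. If EGFP overlaps, try tdTomato and repeat the controls, adjusting gel percentage or run time as necessary. Retain EGFP for microscopy and denaturing blots.
2. Dilute the lysates to find a loading where both signals are linear.
3. Locate monomers, dimers, and oligomers, and measure the same forms throughout.
4. Divide background-corrected fusion clearing by its fluorescence, excluding endogenous SOD1, and normalize to wild type within each gel.

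Report dimer fraction separately, and remember that differences may reflect copper loading.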